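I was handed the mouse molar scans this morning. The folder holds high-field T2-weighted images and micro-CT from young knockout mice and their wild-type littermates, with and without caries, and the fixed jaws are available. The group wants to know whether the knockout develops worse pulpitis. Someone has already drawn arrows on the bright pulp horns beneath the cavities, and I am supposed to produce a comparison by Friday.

First I must map brightness in age-matched sound teeth of each genotype. In young rats, healthy horns are nearly always bright and resemble those under moderate caries, so these arrows may mark normal tissue. Peak intensity probably won't help either, since inflammation enlarges the bright area without detectably intensifying it. At matched lesion depths, I'll score extension beyond the horn across adjacent slices and flag dark zones at exposures as possibly severe. I can't assume mice behave like rats, so I'll check both patterns in sections and leave early pulpitis to histology.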